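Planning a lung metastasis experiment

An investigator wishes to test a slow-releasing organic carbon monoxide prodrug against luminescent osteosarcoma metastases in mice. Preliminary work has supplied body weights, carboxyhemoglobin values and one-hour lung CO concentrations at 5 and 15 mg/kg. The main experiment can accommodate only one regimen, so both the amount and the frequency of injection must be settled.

The regimen should be chosen by tumor response and tolerability. Lung CO is an unreliable gate because its endogenous background, near 9 pmol/mg, varies enough to conceal a therapeutic addition. Carboxyhemoglobin may also stay low at active doses and serves mainly as a safety check.

Pilot each tolerated regimen against its matched CO-depleted product for two to four weeks, beginning with about six animals per arm. Test schedules concurrently, holding the weekly total constant. Image every week and fit

log(signal) = a + b×day + c×treatment + d×day×treatment

by generalized estimating equations clustered on the animal. The coefficient d measures how treatment changes growth rate. Under a rule written in advance, select the lowest tolerated dose for which the slowing is biologically useful and the upper 95% confidence limit of d is negative. Verify it histologically, with a marker such as nuclear SP1 as unvalidated supporting evidence.

An unchanged lung concentration does not establish failed delivery. Faster donors or other sampling times may give a rise, but it must be shown to track response before it informs dosing.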